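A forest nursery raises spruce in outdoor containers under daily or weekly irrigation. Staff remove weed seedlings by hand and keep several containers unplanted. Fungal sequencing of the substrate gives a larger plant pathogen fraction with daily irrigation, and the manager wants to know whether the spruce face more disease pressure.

Sequencing samples fungi associated with every plant present, including moss that survives weeding. The pathogen fraction therefore sums across hosts: P = Σpᵢ. Differences between treatment means also add, so taxon i contributes Δpᵢ/ΔP of the effect. One moss parasite could supply nearly everything, even while absent from unplanted containers, whose microclimate differs.

Hence, before explaining ΔP, check the hosts of its largest contributors and refit without them. For a dominant taxon d, the remaining effect is ΔP − Δp(d). If little remains and d attacks another plant, increased pressure on spruce is unproven.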